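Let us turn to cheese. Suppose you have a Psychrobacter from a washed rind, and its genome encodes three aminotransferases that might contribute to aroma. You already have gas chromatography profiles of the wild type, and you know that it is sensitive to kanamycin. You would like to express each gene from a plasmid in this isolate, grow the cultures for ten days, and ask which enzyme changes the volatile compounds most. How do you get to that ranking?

Most people would put all three genes into pBBR1MCS-2, trusting its broad host range, but some Psychrobacter strains apparently cannot replicate it. In such a host, even perfect mating gives you nothing to rank. So begin with a shuttle built on a native Psychrobacter plasmid, or add such a plasmid's replication gene, promoter and origin to your backbone. Now, plain pBBR1 does work in at least one strain, and laboratories disagree, so ask your own isolate. Transfer the empty vector, recover it intact, and measure retention over ten unselected days. Only then should you clone your three genes.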